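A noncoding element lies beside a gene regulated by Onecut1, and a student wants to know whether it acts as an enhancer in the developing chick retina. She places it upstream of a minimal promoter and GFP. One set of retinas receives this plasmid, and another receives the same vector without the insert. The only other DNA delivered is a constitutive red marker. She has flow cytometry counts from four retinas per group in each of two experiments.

These counts arise when a cell takes up plasmid, becomes red, and then makes enough GFP to cross the green gate or fails to do so. Restricting the count to red cells accounts for how many cells were electroporated. The green fraction then depends on the reporter and on the state of the cells reading it.

Write the expected fraction, well below saturation, as p = a × g × s. Here a is the reporter's activity in ordinary tissue, g is any general effect of a co-delivered effector, and s is that effector's specific effect on this reporter.

If a dominant-negative repressor fusion were being compared with its repressor domain alone, the fold change would be g × s. Such fusions can raise unrelated enhancers, so one would need an enhancer from another cell type under both effectors to estimate g and divide it out.

The student, however, delivered only reporter and marker. With no effector, g and s both equal 1, and p = a in each group. Thus p(element) − p(empty) = a(element) − a(empty), which is the activity added by the insert. The usual comparison with the empty vector answers her question, and it proceeds as follows.

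1. Set the fluorescence gates using nonfluorescent and single-color cells, and keep them the same for both groups.
2. For each retina, calculate 100 × (cells that are red and green) / (all red cells).
3. Within each experiment, subtract the empty-vector mean from the element mean. A difference is preferable because a near-zero denominator would make a ratio unstable.
4. Obtain a confidence interval for that difference with Welch's method, treating retinas as the replicates.
5. Conclude that the element has enhancer activity in this assay if the interval lies above zero in both experiments.

She can report those differences alongside the raw percentages, with no further normalization.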